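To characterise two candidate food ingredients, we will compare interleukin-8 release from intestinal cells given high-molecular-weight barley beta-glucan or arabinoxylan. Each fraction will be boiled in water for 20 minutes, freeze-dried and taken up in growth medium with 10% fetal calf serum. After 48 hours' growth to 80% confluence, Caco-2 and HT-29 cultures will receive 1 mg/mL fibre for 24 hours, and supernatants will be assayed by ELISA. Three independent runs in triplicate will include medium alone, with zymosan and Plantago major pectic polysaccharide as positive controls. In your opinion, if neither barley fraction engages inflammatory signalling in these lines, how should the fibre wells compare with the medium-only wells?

The fibre wells should contain about as much interleukin-8 as the medium-only wells. Both lines release some without stimulation, HT-29 usually more than Caco-2, so each should be compared with its own baseline.

A physical effect of the fibre could undo that expectation, since high-molecular-weight polysaccharides thicken the medium and might hinder cell feeding or cytokine recovery. This would require something approaching a dense gel, or strong binding of interleukin-8. At 1 mg/mL, however, the solution is only 0.1% polymer, and nutrients and small proteins will diffuse through it readily over 24 hours. These largely neutral fibres also lack the dense negative charge that lets heparin bind interleukin-8. Any background stimulation from serum is shared with the controls.

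The straightforward expectation therefore holds. Provided the positive controls raise secretion, showing that the cultures can respond, the result will be an interpretable negative, with both barley fractions giving roughly 100% of the medium-only value, within the variation among the three runs.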